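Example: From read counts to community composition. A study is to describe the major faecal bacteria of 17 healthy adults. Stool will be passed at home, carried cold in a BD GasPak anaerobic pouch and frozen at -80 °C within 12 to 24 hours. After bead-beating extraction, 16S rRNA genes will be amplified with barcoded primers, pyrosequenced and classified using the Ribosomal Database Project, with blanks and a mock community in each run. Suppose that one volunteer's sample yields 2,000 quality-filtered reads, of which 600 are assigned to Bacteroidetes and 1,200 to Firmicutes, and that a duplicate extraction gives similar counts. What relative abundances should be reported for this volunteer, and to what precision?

I get 600/2,000 = 30% Bacteroidetes and 1,200/2,000 = 60% Firmicutes, but I want to know whether anything shifts those proportions before they are counted.

My first concern is the 12 to 24 hours before freezing. To move from 30% to 40%, Bacteroidetes would need to gain about 1.6-fold on everything else, less than one doubling. Warm gut bacteria could manage that within hours, but near refrigerator temperature the dominant anaerobes barely grow, and stool already holds roughly 10^11 cells per gram. A cold-tolerant organism starting at 0.1% would still be under 1% after three doublings. Even if the pouch ran out of oxygen-scavenging capacity, cells killed by oxygen would mostly retain their DNA for a day in the cold. I expect little change in the major phyla.

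Next I consider unequal lysis, primer matching and 16S copy number. These could shift the proportions by several points or more, and duplicate extractions would share the bias. However, bead-beating addresses the main lysis problem, and the mock community should expose serious distortion. This limits conversion to cell counts without invalidating the read proportions.

Counting error is easier to size. The binomial standard errors are the square roots of 0.3 × 0.7/2,000 and 0.6 × 0.4/2,000, or 1.0 and 1.1 percentage points, so depth is ample.

I would report 30% Bacteroidetes, 60% Firmicutes and 10% other or unclassified, as proportions of 16S reads. Whole percentages are appropriate, with 95% sampling intervals of about 28 to 32% and 58 to 62% for the two phyla.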